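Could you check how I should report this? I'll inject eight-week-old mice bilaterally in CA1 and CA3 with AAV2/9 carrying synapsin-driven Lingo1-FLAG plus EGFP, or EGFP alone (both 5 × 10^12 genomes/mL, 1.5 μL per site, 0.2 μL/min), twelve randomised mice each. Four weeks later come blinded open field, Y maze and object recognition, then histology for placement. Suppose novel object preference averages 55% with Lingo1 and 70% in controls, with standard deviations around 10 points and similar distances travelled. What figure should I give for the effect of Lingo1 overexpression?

The figure depends on what your control accounts for. Hippocampal injection, AAV and EGFP can affect behaviour, but both groups receive the same capsid, dose, volume and reporter, so those shared effects are already included in the comparison. To explain the gap, vector effects would have to be substantially worse in the Lingo1 group, and nothing here suggests that. Controls at 70% also show good recognition, leaving ample room to detect a deficit. An uninjected group would tell you about the vector's own effect, but you don't need one for this estimate.

Reduced movement is also an unlikely explanation, given the similar distances and a score normalised to object exploration. Give total exploration time alongside it.

The difference is 55 minus 70, or −15 percentage points. With twelve mice per group and standard deviations of 10, its standard error is about 4.1 points, giving a 95% margin of about 8.5 points.

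I would report that Lingo1 overexpression reduced novel object preference by 15 percentage points relative to EGFP controls (55 ± 10% versus 70 ± 10%, mean ± SD, twelve per group; 95% confidence interval for the reduction about 6.5 to 23.5 points). That corresponds to a standardised difference of about 1.5 and p of about 0.001, to be recalculated if placement checks exclude any mice. Describe recognition as impaired, without claiming it was abolished, because the Lingo1 group's interval of roughly 49 to 61% includes both chance and some remaining preference.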